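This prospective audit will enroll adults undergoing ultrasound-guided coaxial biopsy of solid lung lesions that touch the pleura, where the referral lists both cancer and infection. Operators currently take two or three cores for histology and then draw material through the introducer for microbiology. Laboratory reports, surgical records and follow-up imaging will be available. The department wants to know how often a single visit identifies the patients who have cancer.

Specimens. Sending all aspirate to microbiology would forfeit tumor cells that the cores missed. Operators will therefore aspirate through the introducer with a 10 mL syringe before withdrawal, reserve agreed sterile volumes for culture and tuberculosis PCR, and fix the remainder in formalin for a cell block. This applies to every stable patient, whether coring appeared successful or not.

Definitions. Core and block readings will be recorded separately, and malignancy in either makes the visit positive. Final diagnoses will rest on surgery, further biopsy, microbiology or about two years of follow-up. A positive culture alone will not exclude cancer in a suspicious lesion.

Analysis. We will report sensitivity for cores, blocks and both together, counting inadequate specimens from cancers as misses. The primary measure is added yield, calculated as cancers found only by block divided by all confirmed cancers. Lower sensitivity for blocks alone is expected and will not justify dropping them.

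Limitations. Misses may fall by about half, but that expectation rests on limited retrospective evidence under CT guidance. Without a core-only group, we cannot measure added complications.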